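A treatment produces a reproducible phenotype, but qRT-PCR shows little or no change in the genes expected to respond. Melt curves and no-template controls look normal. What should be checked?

Check first whether you're sampling at the right time and in the right cells. A transcriptional response can be over long before the phenotype appears, and clean melt curves and blanks only speak to specificity and contamination. I'd consider the causes in this order.

1. You may have missed the response. Try roughly 1, 3, 8 and 24 hours with matched vehicle controls, using a dose that gives the phenotype in parallel samples.

2. The responding cells may be diluted out. A fivefold rise in 5% of cells gives only 1.2-fold overall if baseline expression is equal. Dissect or sort them, or use a reporter or in situ hybridisation.

3. The reference gene may respond too, cancelling the change. Compare its raw Ct values at equal RNA input. A consistent shift above about half a cycle is a reason to normalise to two or three validated references from unrelated pathways.

4. The assay may be masking a difference. Genomic DNA can give a perfect melt peak, so check that no-RT controls come up at least five cycles later, and use DNase if they don't. Confirm 90 to 110% efficiency with a dilution series, dilute the cDNA if it is inhibitory, and check that the primers detect the relevant isoform. For Ct values above about 32, increase the input.

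5. The treatment may work through other genes, or through protein activity or stability. Look at a direct pathway readout, such as phosphorylation or nuclear localisation.

The quickest way to separate these is to inspect your existing reference Ct values, then run one time course with a known inducer alongside and at least three biological replicates. If the inducer fails too, troubleshoot the assay and sampling. If it works and your treatment stays flat, test whether knocking down or inhibiting the pathway removes the phenotype. Should the phenotype persist, RNA-seq at an early time point is a better investment than more candidate primers.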